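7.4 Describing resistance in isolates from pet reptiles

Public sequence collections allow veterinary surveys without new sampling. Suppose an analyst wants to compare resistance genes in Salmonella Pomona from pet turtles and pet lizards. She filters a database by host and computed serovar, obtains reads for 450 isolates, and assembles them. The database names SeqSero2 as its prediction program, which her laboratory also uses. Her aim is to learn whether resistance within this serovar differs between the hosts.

Membership of this collection was decided by someone else's run of SeqSero2. A local run need not give the same names. Versions, settings and input type are possible reasons, although the cause is unsettled. Disagreements can concentrate in one related serovar, and if that relative is commoner in turtles, its genes could pass for a host effect. Something like one label in twenty may be affected, but this guide comes from a single serovar and pipeline without serological confirmation.

The analyst therefore retypes every isolate with SeqSero2, adding bettercallsal on reads and SISTR on assemblies. Each result gets its own column, including the stored name and SISTR's antigen, cgMLST and overall calls. For every pair of columns she calculates concordance as matches divided by isolates compared. This is not accuracy, because bettercallsal's references inherit database labels. She groups disagreements by alternative serovar and antigen, counting partial formulas apart.

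Samples with several bettercallsal serovars and SISTR quality warnings are withheld as probable mixtures, in which SeqSero2 may pair O and H antigens from different strains.

The decisive evidence comes next. She adds references for each alternative serovar, preferably laboratory-confirmed, and builds a tree of the contested locus from disputed, undisputed and reference genomes. Flagellar conflicts require fliC or fljB, and O conflicts require rfb. She then clusters cgMLST allele profiles and, independently, pangenome gene content.

A group is renamed or excluded when local calls, the locus tree and clustering jointly contradict its stored name. SISTR's cgMLST label has no veto. It identifies the nearest reference and can therefore read Pomona despite different antigens. Seven-gene MLST may be equally uninformative. Groups distinguished only by genome similarity remain unresolved, since serovars can be polyphyletic and references mislabelled.

Finally, she compares hosts with and without unresolved groups, seeks antiserum confirmation of representatives, and acknowledges that her filter missed any Pomona catalogued otherwise.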